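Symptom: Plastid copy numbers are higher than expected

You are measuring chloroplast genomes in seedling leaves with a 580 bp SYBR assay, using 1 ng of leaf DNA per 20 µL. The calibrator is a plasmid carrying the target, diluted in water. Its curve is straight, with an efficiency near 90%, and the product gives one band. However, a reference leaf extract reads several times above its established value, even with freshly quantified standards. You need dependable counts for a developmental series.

A likely cause is that the calibrator amplifies worse than the leaf DNA. Long products can accumulate slowly in wells holding only traces of DNA, so standards appear late and leaves seem richer in target. The calibration slope may still look normal.

To diagnose this, open readings without baseline subtraction in LinRegPCR and let it fit each baseline. Take the slope of log10 fluorescence through four to six exponential cycles. The expression 100 × (10^slope − 1) gives that well's percent efficiency. Lower values in the calibrator support the diagnosis, as do counts that drift when you move the threshold.

To fix it, bring all reactions, including blanks, to 0.05 ng/µL carrier by adding it to their shared master mix. Choose a sequenced plasmid without primer sites. Avoid exceeding 0.1 ng/µL, where efficiency estimates can become artificially high.

Afterward, verify that calibrator and leaf efficiencies match, blanks are negative and the reference reads closer to its true value. If it remains high, linearize the calibrator, since circular plasmid can add its own bias. The carrier evidence comes from microbial and soil DNA in a single laboratory, so run your leaves both ways before adopting it.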